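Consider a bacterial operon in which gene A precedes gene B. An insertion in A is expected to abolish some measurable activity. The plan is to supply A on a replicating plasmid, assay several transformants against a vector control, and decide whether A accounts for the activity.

A polar insertion removes both proteins. Rescue isolates A's contribution only if B remains missing. Yet supplying A can restore B, as established for cipC and Cel48F in Clostridium cellulolyticum. The comparison then becomes both proteins against neither, and it can be so in every independent clone.

It follows that, in any other system, B must be measured. Immunoblot equal loads of the assayed wild-type, mutant, vector and complemented cultures. If sensitive blots show all relevant downstream proteins staying absent, credit A. If B reappears, first obtain separate evidence, such as normal activity from an equally polar allele that keeps A functional.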